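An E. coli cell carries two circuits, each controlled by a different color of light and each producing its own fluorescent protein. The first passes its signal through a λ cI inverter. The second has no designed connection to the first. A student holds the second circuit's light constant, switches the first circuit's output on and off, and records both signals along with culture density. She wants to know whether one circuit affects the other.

Question 1: When might the second reporter be lowest?

Answer: It may be lowest when the first output is off, because cI is then most abundant. Reporter burden predicts the opposite.

Question 2: What should she calculate?

Answer: She should divide the second reporter's background-corrected fluorescence per OD with the first output on by its value with that output off. A ratio exceeding one suggests repressor-associated suppression.

Question 3: How can she check this explanation?

Answer: She should retest without the inverter, which is implicated if the dependence vanishes. The check matters because suppression is thinly documented and not universal.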